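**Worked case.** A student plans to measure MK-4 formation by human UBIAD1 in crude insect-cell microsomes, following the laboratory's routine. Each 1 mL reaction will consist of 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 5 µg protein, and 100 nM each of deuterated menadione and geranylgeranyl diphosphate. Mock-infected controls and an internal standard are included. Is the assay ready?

An inherited recipe invites scrutiny, because additives customary for an enzyme family may work against a particular substrate. For microsomal UBIAD1 the candidate is magnesium. Supplements of up to 30 mM enhance transfer from geranyl and farnesyl diphosphate, but diminish it from the geranylgeranyl donor used here, so MK-4 activity can be understated.

That loss requires magnesium to have been added, and the ingredient list contains none. The membranes bring only their residual metal, which is the condition under which this system makes the most MK-4.

Because laboratories report differing behaviour, magnesium and pH should be rechecked on moving to another donor or preparation. The present assay can proceed as written, for three hours at 37 °C, followed by ethanol, internal standard, hexane extraction and LC-MS/MS.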